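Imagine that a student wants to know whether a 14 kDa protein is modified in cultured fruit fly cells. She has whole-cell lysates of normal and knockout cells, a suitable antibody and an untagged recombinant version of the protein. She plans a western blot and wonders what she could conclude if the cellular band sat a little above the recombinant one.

Question 1. Would the higher band demonstrate modification?

No. The lanes differ in their other contents as well as in the source of the protein. Whole-cell lysate slows the small E. coli protein CfaB relative to its purified form, and in fly cells a similar shift is a possibility to control for.

Question 2. Which lanes make the comparison fair?

The key lane holds recombinant protein mixed into knockout lysate, matched to the normal lysate in buffer and cell density. Using the knockout ensures that native protein cannot pass for the standard. She should start with 500 ng, run the same amount alone beside it, and include normal lysate and plain knockout lysate, the latter to reveal background. All are mixed 1:1 with 2x Laemmli buffer and loaded in equal volumes.

Question 3. Which comparison decides her next experiment?

She should compare the cellular band with the mixture. Alignment means the blot offers no evidence of modification. She should pursue processing, modification or antibody specificity only if the band remains offset from that lane.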